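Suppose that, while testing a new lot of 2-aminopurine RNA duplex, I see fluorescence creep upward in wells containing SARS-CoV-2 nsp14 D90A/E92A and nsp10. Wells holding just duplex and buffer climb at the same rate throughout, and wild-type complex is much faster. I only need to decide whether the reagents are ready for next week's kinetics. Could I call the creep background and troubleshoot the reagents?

Yes. Mutant activity becomes a question when the mixture outruns the blank and needs both subunits. That happens with at least one preparation, though other labs find nothing by FRET or gels. Your duplex and buffer produce the entire rise without protein, so background is the right interpretation.

Let the plate reach temperature, then compare old and new RNA lots in current and fresh RNase-free buffer. Replace whichever component the drift follows. Once the blank is flat, recheck the mutant mixture against it and go ahead with the kinetics.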